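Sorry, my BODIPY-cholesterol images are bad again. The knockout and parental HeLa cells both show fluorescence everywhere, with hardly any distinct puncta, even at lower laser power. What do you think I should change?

I'd change the labeling to a short pulse and a long chase. BODIPY-cholesterol labels the plasma membrane and other membranes first, so lysosomal accumulation needs time to stand out. Lowering the laser won't improve that contrast.

Try 0.5 to 1 µM for two hours, wash three times, and chase in dye-free medium. Compare both lines after 0, 4 and 24 hours, imaging live in phenol red-free medium, since detergent and alcohol redistribute the probe. Add LysoTracker Red for the last 30 minutes. Crisp lysosomes with diffuse green signal point to labeling, whereas blur in both channels means you should check focus and set the pinhole to one Airy unit.

If you already chase overnight, suspect overloading and cut the dye fivefold. Delivery comes next, because cyclodextrin loads the plasma membrane, while overnight labeling in serum-containing medium or with LDL favors lysosomal uptake. Include an unstained well to check autofluorescence.

If both lines still look alike, treat parental cells overnight with about 2 µg/ml U18666A as a positive control. Puncta there would suggest that the assay works and your knockout stores little lysosomal cholesterol. The fallback is filipin at 50 µg/ml on formaldehyde-fixed cells, which shows endogenous cholesterol. It bleaches quickly, so focus in transmitted light.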